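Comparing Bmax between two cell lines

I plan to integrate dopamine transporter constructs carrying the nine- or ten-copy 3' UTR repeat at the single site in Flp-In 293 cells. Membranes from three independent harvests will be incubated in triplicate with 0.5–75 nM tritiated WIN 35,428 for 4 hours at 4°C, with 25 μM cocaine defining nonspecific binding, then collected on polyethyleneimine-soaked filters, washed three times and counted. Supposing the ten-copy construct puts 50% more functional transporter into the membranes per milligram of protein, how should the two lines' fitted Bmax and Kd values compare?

The repeat lies in the untranslated region, so both constructs encode the same protein. Its affinity should be unchanged, and the question is whether the assay counts sites proportionally. As rough working values, Kd is 10–20 nM and a stable line carries 1–5 pmol of transporter per milligram. The top concentration of 75 nM then gives about 80–90% occupancy, enough to fit Bmax. Dissociation in the cold takes on the order of minutes, so four hours allows equilibration, while cold washes lasting seconds remove a small and equal fraction from both lines.

Ligand depletion could make the richer line appear to have weaker affinity. However, 50 μg of protein in 0.5 mL would supply roughly 0.1–0.5 nM sites, binding about 5% or less of the ligand even at the lowest concentration. Depletion would matter only with several times more membrane per volume. Cocaine at 25 μM is roughly a hundred times its inhibition constant and still blocks about 95% of specific binding at the top point, with the small remainder scaling equally in both lines.

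Cocaine-displaceable host sites would add to both Bmax values and compress their ratio. To reduce 1.5 to 1.4, they would need to equal a quarter of the nine-copy signal, or roughly hundreds of femtomoles per milligram. Cells of the 293 lineage have no appreciable endogenous monoamine transporter binding, and low-affinity sites would be barely occupied at these concentrations and largely lost on washing. Such a contribution is unlikely.

The ten-copy line should therefore give a fitted Bmax about 1.5 times that of the nine-copy line, with Kd the same within error. Its specific binding curve should have the same shape and half-saturation point, standing about 50% higher throughout.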